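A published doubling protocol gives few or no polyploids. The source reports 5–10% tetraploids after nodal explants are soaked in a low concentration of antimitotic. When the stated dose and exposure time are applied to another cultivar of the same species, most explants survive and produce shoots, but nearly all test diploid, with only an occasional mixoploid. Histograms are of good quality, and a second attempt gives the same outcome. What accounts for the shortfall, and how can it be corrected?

Most likely, the published treatment is too mild for this cultivar. Cultivars differ in uptake, sensitivity and growth rate, and high survival with little doubling suggests the agent is reaching too few dividing cells. These are the causes to consider, likeliest first.

1. The dose or exposure is insufficient. Test one, two and four times the published concentration at the original duration and double it, with a solvent control and about 30 nodes each. Typical ranges are 10 to 50 µM oryzalin or 0.05 to 0.2% colchicine for one to three days. Useful treatments often kill a third to half of the explants.

2. The buds aren't dividing during the soak. Use young nodes from vigorous cultures and preculture them on shoot medium until the buds just swell, often three to seven days.

3. The agent isn't reaching the meristem. Trim the covering tissue, shake gently, and include about 1% DMSO and a little Tween 20.

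4. Screening misses the doubled shoots. Diploid escapes tend to grow first, so remove those, keep slower shoots for another passage or two, and test leaves formed after treatment.

5. The solution is weaker than intended, especially if both attempts shared a stock. Check the calculation, make it fresh, add it after autoclaving and watch for precipitation.

6. The published yield wasn't all due to the agent. In some genotypes, nodes shaken in liquid with solvent alone give a few tetraploids and mixoploids, possibly through stress, so that dose may never have done much. Check whether the source tested its solvent controls for ploidy as well as survival. Your mixoploids could be background too, so shake and screen your control exactly like the treated nodes.

The quickest way to separate these is to run the dose series with fresh stock on both freshly cut and precultured nodes. Improvement with dose suggests underexposure, while improvement with preculture implicates bud activity. No swelling, stunting or death even at the top dose points to delivery or the solution. Include the published cultivar if available, since failure there too implicates the procedure.

Choose the treatment that most exceeds its control in tetraploids per explant treated, then scale up to at least 100 nodes, as a 5% rate is easily missed in small batches. If survival falls without more doubling, switch agents or treat tissue regenerating adventitious shoots. Keep the existing mixoploids meanwhile, because repeated single-node propagation and retesting can yield solid tetraploids.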